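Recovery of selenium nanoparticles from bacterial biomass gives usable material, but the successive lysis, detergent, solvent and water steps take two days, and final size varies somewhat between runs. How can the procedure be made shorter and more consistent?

I would drop the detergent, keep one solvent separation and standardize the lysis, which should fit recovery into a working day. Detergents can remove the organic coating that keeps the particles apart, and every pelleting step risks aggregation, so fewer steps often improve consistency too. A milder detergent is not necessarily safer: 2% Triton X-100 removes less coating than boiling 10% SDS, yet can cause more clumping. Results with SDS are mixed, from unchanged size to clear growth, so check your own particles before and after any detergent you keep.

Harvest at about 10,000 × g for 10 minutes, wash once in saline, and resuspend in Tris buffer at a fixed ratio, such as 10 mL per gram of wet pellet. Sonicate on ice for about five minutes of total on-time in 10-second pulses, keeping volume, amplitude and probe depth constant. For Gram-positive cells, first give 30 minutes in 1 mg/mL lysozyme at 37 °C.

Mix the lysate with half its volume of 1-octanol and spin at about 2,000 × g for five minutes to speed separation. Collect the aqueous phase, including any loose red sediment, and wash twice in water at about 16,000 × g for 15 minutes. Resuspend each pellet in a small volume before topping up, and never let it dry. A red supernatant means you are losing the smallest particles and need a longer spin.

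If too much debris remains, repeat the extraction or try a sucrose cushion. If your strain releases plenty of particles into the medium, you can skip lysis and recover them after gently spinning out the cells.

Size variation may also start in the culture, since particles grow during incubation. Fix the inoculum, selenite concentration, aeration and harvest time. Measuring size after separation and after each wash will locate the problem: differences present from the start point to culture or lysis, while a progressive increase points to washing.

Before switching, split three cultures between the old and new methods and compare size, PDI, selenium recovery, and protein and lipid per milligram, since unchanged size doesn't mean an unchanged coating. Include your downstream assay, because the gentler method will probably leave more coating, which can change activity.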